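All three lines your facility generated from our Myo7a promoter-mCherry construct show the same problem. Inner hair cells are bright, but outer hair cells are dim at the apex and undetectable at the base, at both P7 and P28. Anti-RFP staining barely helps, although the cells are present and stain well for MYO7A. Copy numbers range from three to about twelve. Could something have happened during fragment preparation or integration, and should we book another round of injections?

I wouldn't book more injections with this construct. The same pattern in three independent lines points to the promoter, since fragment damage or integration effects should vary between founders.

Myo7a has alternative transcription start sites. The canonical isoform predominates in inner hair cells and declines from apex to base in outer hair cells, which also use another isoform. Your fragment probably captures only the canonical pattern, while the MYO7A antibody detects both proteins. Extra copies won't supply missing regulatory elements.

To confirm, map your fragment against the start sites and run RNAscope for mCherry on one line, with a Myo7a probe as the control. Missing mCherry RNA in basal outer hair cells would establish that the problem precedes translation. Sequencing the leftover injection DNA is a cheap way to exclude an error in the shared preparation.

For red labeling of all hair cells, I'd cross Myo15-Cre to Ai14 and check all three turns. Prestin-CreERT2 is better if you only need outer hair cells. If you need a single allele, consider knocking 2A-mCherry in at the shared Myo7a stop codon, then checking hearing in the resulting mice.

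Keep your best line, as it could be a useful inner hair cell reporter, and freeze sperm before retiring the others.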